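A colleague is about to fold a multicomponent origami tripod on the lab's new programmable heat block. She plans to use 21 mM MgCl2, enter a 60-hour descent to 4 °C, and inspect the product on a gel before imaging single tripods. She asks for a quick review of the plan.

I would shorten the program. In the few similar designs where this is known, 60 hours yields far more multimers and aggregates than 1–4 hours at the folding temperatures, for nearly identical monomer. Expect that with the tripod too.

Find where 350 nm scattering rises steeply while cooling from 67 °C at 30 minutes per degree. Then program 15 minutes at 67 °C, half-hour holds at just those degrees, and fast cooling to 4 °C. Adopt this once the gel and electron microscopy show clean, correct tripods.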